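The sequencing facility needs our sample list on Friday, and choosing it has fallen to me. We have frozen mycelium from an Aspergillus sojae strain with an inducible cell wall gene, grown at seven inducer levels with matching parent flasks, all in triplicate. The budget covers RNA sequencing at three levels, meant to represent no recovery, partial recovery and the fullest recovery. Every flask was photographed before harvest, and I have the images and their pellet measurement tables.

Every expression contrast will depend on these labels, so I need a sound ordering of recovery first. The intermediate group is the easiest to get wrong.

My shortcut would be to pick low, middle and high morphology numbers. Yet that score is blind to size and works out near (solidity/aspect ratio)^1.5. A stunted pellet can be quite smooth. Once ordinary hyphae break out here and there, it loses solidity even as it grows rounder, and the score may never budge. I could label recovering cultures as unrecovered. Sorting on solidity could even invert the groups, and folding it into an overall distance would retain the bias.

First I'll check the outlines and pick area thresholds for debris, free mycelium and pellets, removing mats that masquerade as pellets. That gives me percent pelleted, or 100 times pellet area over all fungal area.

Next I'll draw separate dose curves for diameter, area, aspect ratio, solidity and morphology number, with one point per flask and the parent overlaid. For each, I want the difference from the matching parent and the change between neighbouring levels, with flask-based intervals.

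If solidity heads away from the parent while other features approach it, I must see the edges under magnification. Are they growing, broken or just badly segmented? Patchy recovery is a visual interpretation from limited work in A. niger, and I can't assume our species does it.

Then I'll rank on the differences in diameter, aspect ratio and percent pelleted. Area adds little, and solidity gets a vote only if the images justify it. I'll note ties, disagreements and lingering defects, so that large but elongated pellets aren't labelled fully recovered. I'll also plate spores today to see whether young hyphal length and length per branch support the order.

The facility will get the least recovered level, the one nearest the parent and one distinguishable from both, if there is one, each with its parent controls.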